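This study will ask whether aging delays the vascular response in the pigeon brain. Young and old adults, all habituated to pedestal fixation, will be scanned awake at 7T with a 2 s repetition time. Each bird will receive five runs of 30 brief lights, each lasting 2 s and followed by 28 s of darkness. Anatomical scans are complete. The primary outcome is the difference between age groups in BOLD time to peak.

Latency estimates require birds that stay awake. Under passive viewing, unequal dozing could masquerade as an age effect, and excluding drowsy trials could exhaust the data. Subject to ethical approval, both groups will therefore go without water overnight and receive about 0.2 ml for 1 s during every light, with no response required. Free access will resume afterward.

Drinking should displace the fixed head negligibly, which we will verify from realignment parameters after masking the eyes. A piezoelectric jaw signal, minus a reference signal, will document participation. Because water's benefit has not been quantified, we will plot amplitude and drinking by run and age, checking lapses for sleep or satiety.

To limit reward-related contributions, analysis will be confined to the entopallium, defined from run one. Later runs will be detrended, scaled to each trial's 2 s baseline, averaged, and fitted with a double-gamma function convolved with the stimulus. Pilot data will bound the undershoot.

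We will compare fitted peak times using one value per bird. Any difference will be reported as concerning light and water together.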